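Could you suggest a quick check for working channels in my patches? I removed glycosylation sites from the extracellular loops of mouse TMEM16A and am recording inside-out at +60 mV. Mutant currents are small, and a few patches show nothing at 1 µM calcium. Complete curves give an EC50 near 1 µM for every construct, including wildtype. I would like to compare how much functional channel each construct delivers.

Apply saturating calcium, about 100 µM, immediately after excision, before rundown develops. Subtract the calcium-free current and compare amplitudes across many patches made with similar pipettes, including untransfected controls.

High calcium can miss working channels when mutations cripple calcium binding, and then you need an activator that those mutations spare, such as millimolar cadmium. Your constructs all retain the wildtype EC50, so calcium will saturate them equally and remains the right control. Smaller currents then indicate less channel activity per patch. Surface labeling can test whether reduced delivery is the reason.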